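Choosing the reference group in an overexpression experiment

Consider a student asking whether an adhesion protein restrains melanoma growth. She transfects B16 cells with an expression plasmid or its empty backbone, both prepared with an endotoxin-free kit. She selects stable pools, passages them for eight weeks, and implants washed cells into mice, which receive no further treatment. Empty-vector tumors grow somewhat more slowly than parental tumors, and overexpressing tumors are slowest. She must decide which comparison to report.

Compare the overexpressing tumors with the empty-vector tumors, because these groups share transfection, drug selection, and the resistance marker. Using parental cells as the reference would credit all of those influences to the adhesion protein.

A slow empty-vector group calls for more suspicion when bacterially produced plasmid is injected repeatedly into or around a tumor. Such preparations can deliver immunostimulants that escape the endotoxin assay, and they should be extracted with Triton X-114 before anyone blames CpG motifs. Here, however, the preparation touched only cultured cells, eight weeks before implantation. Passaging and washing have diluted away anything that accompanied the DNA, so further plasmid purification would serve no purpose.

The student can proceed with the standard analysis. She should model log tumor volume over time, account for repeated measurements within each mouse, and test the group-by-time interaction. Parental tumors belong on the graph as a secondary reference. Repeating the experiment with independently derived pools will help exclude chance differences introduced during selection.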